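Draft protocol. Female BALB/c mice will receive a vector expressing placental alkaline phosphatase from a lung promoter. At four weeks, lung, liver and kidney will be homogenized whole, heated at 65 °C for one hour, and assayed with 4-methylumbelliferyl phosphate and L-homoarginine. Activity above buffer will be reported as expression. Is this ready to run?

Comments. The draft assumes that disabled enzymes contribute nothing, yet a feeble activity adds up when there is enough enzyme. An overproduced, badly impaired biotin-synthesis enzyme can still keep bacteria growing, for example. Here, native phosphatase that outlasts treatment would be scored as off-target expression.

Kidney from male C57BL/6 mice can remain highly active despite heat and L-homoarginine. Your mice may behave similarly, so amend the plan first.

1. Add several vehicle-treated BALB/c females and process their organs identically.
2. Reserve part of each organ for staining, alongside a known positive.
3. Report treated minus vehicle activity per milligram of protein.
4. Label a high kidney value probable background unless it exceeds vehicle and staining or reporter mRNA supports it.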